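Two guide RNAs, one on each side of a run of repeated yeast genes, direct nicks that can lengthen the run. Surprisingly, weakening one of two strong guides can improve the gain, possibly because both ends then break together less often. My note from this reading is that a poor outcome can mean too much stimulus as easily as too little.

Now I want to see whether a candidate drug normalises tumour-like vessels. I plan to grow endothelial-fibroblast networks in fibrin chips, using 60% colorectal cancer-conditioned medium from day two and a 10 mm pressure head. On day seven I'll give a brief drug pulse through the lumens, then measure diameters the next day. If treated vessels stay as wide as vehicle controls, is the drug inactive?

I've picked one high induction level, assuming that more makes a better model, when it may disable what I'm building. The 60% feed is my pair of strong guides, and usable vessels are my added copies. Networks given half or more become so distorted that perfusion is unreliable, however convincing their tumour markers. The pulse might miss much of the network, and I'd reject a drug that had hardly been delivered.

The yeast remedy of unequal nicks can't tell me a dose. That comes from qualitative chip experience with a single colorectal line, where one-third leaves vessels abnormal but open. I'll feed 1 mL conditioned plus 2 mL fresh from 48 hours, omitting supplemental VEGF and FGF after 24. I'll also pilot retaining them, which suits unconditioned networks in some labs. Before testing the drug, I'll require that my chosen fraction reliably lets 70 kDa dextran cross on day seven.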